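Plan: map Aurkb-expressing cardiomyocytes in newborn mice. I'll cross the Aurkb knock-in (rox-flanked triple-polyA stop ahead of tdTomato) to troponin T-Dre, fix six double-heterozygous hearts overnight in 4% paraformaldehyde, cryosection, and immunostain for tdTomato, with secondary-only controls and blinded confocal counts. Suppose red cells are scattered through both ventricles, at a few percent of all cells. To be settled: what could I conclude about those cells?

A red signal should require both troponin T-driven Dre to remove the stop and Aurkb promoter activity to produce tdTomato. The intact Aurkb copy in these heterozygotes should support normal division.

One possible error is leakage through the stop, which could label cycling fibroblasts or endothelial cells. Secondary-only sections would not cancel this, because omitting the primary antibody removes detection of leaked and intended protein alike. However, leakage would have to produce distinctly stained cells at a frequency of a few percent to explain the result. A triple-polyA stop behind an endogenous promoter makes that unlikely, and the observed frequency is plausible for newborn cardiomyocytes. A Dre-negative reporter littermate would provide the matched check.

A second mismatch lies between the reporter and the kinase. Aurora B is degraded after mitosis, while tdTomato persists, plausibly for days, so the label includes recent expression.

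The red cells can reasonably be identified as cardiomyocytes, defined by troponin T lineage, that express or recently expressed Aurkb, and they are distributed through both ventricles. This indicates cell-cycle activity but does not prove completed division, since neonatal cardiomyocytes also express Aurkb while becoming binucleate. The percentage refers to all cells, so a cardiomyocyte counterstain is needed to express it as a fraction of cardiomyocytes.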